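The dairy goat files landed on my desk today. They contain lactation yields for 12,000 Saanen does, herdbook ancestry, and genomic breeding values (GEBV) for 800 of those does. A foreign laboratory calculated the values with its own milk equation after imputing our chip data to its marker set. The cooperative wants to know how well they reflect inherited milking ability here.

I want the genetic correlation between GEBV and yield from two-trait pedigree REML. Giving a marker sum no residual is tempting, but imputation and herdbook mistakes could leave it only half heritable. Counting that noise as genetic should cut the correlation by about 30%, while ignoring positive residual covariance should raise it.

So I'll estimate both residual variances, plus their covariance, since the genotyped does have yields. Those biases rest on theory, so I'll run the constrained version for comparison, adopting it only if the GEBV residual converges to zero.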